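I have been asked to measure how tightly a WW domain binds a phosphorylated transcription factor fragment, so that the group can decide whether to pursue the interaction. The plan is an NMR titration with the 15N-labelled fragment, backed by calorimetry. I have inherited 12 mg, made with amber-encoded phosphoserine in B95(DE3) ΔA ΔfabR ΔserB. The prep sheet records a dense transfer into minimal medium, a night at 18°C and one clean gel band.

Any affinity I fit depends on how much of this tube is really phosphorylated. B95 lacks release factor 1, so a missed phosphoserine becomes an ordinary residue through near-cognate decoding. Given that growth history, perhaps only a tenth is the intended ligand, however clean it looks. I could end up dismissing a real interaction.

I will therefore start with a Phos-tag gel, including unmodified fragment, and take the shifted band's share of both bands. Mass spectrometry should distinguish a substitution, such as glutamine, from serine left by dephosphorylation.

If the share is poor, I need a new batch from a dilute, warm culture. That means a non-inducing starter diluted a hundredfold into labelled Celtone complete, no concentration step, and 1 mM IPTG at OD600 0.6–0.8. I will first try 25, 30 and 37°C without isotope and let phosphate content decide. Roughly 80–90% is plausible at 37°C, but is not established for my site.

I will titrate only after rechecking the labelled material and correcting its concentration for the phosphorylated share.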